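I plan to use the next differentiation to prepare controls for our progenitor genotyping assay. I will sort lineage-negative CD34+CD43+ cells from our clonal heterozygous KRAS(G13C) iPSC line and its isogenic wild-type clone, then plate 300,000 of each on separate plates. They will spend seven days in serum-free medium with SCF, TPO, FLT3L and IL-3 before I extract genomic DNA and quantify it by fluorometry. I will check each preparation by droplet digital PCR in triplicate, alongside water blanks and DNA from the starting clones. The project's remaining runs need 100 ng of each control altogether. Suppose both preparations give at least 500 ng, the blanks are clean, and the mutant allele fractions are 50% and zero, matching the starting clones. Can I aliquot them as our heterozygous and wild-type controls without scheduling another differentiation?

KRAS(G13C) can change how progenitors survive and proliferate, so a week in cytokines may leave your two plates with different cell numbers and different mixtures of cell types. In a mixed culture, that could shift the mutant allele fraction considerably. Here, however, each plate descends from a single clone and is grown separately. Whichever cells prosper on the mutant plate still carry one mutant and one normal allele, and those on the other plate carry only normal ones.

To change those proportions, you would need something like cross-contamination or the expansion of a subclone that had gained or lost a KRAS allele. You are testing the final DNA, after any such event would have happened, and fractions of 50% and zero leave no sign of either at a level that matters for genotyping. Could the preparations agree with the starting clones merely because the assay misreads them all? A probe that favored one allele enough to misclassify droplets would pull the heterozygote away from the 50% that genetics independently predicts, while a cross-reacting mutant probe would show up in the wild type. Clean blanks also make contaminated reagents unlikely.

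Quantity is comfortable too. At least 500 ng against a total need of 100 ng gives you a fivefold margin, enough to absorb the triplicate checks at ordinary inputs, aliquoting losses and some repeated runs. Fluorometry measures double-stranded DNA with little interference from RNA, and successful droplet PCR shows that this material amplifies. Purified genomic DNA keeps well in frozen aliquots.

A second differentiation would tell you how reproducible the culture is, but your remaining runs depend only on the contents of these two tubes, which you will have measured directly. On those results, I would be very confident in aliquoting them as your heterozygous and wild-type controls, and I would not schedule another differentiation.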